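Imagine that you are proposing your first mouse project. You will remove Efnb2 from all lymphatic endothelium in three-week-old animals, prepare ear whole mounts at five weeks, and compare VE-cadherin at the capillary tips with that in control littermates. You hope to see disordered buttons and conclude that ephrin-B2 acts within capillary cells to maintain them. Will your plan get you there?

Most people would first confirm deletion in the capillaries and consider the matter settled. But those buttons also become disorganized when Efnb2 is deleted with Pdgfb-CreERT2, which targets collectors and blood vessels and normally spares lymphatic capillaries. The collector damage is probably responsible. So your plan shows only that some targeted cells need the gene. Add that capillary-sparing deletion, verify its reach with a reporter, and score capillaries blind against induced Cre-positive control littermates. If the defect appears there too, leave the cell-autonomous claim out of your paper.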